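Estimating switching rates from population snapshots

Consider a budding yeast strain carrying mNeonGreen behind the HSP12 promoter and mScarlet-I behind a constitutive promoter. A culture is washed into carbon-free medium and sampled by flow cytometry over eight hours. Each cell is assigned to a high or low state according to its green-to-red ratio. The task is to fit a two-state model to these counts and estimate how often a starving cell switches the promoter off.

First establish that the states reflect expression. Without glucose, only some cells acidify strongly. Their mNeonGreen dims while mScarlet-I stays bright, despite similar commonly quoted pKa values. Identical promoter activity can therefore yield two peaks, and the fitted switching rate may really describe acidification.

Repeat the time course with mScarlet-I behind HSP12, after confirming induction with a known stimulus. For each single, unbudded cell, divide red fluorescence height by forward-scatter height. Fit two states only if this quantity splits while a starved constitutive red control retains one peak.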